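In heated electrospray of small, acid-unfolded proteins, average charge falls as DMSO rises from about 3% to 15%. Near 15%, expect about one to three fewer charges than without DMSO. It is tempting to assume that DMSO supercharges because it concentrates in evaporating droplets, but windows set on that assumption, or tuned without DMSO, can miss the strongest peaks. Lower charge states grow as higher ones fade, so a fading peak need not mean overall suppression.

Results differ between labs, so confirm the size and direction of the shift in your own system. If you must choose today without measuring, bet on lower charge at 10–15% DMSO. Cover the DMSO-free envelope with room on both sides, leaving more toward higher m/z.

One possible cause is that moderate DMSO compacts the protein, and compact proteins take fewer charges. Another is that DMSO removes protons from highly charged ions or alters desolvation. Measuring the envelope works either way, but a charge drop alone does not demonstrate folding.

If you use selected charge states or narrow windows with DMSO present, infuse your protein premixed without DMSO and then with your working concentration, keeping protein, acid and source settings the same, and then flush and repeat the DMSO-free sample. If the average charge shifts either way by more than the two DMSO-free runs differ, centre your windows on the envelope measured in DMSO; otherwise keep them.

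Record the whole envelope and calculate average charge as Σ(zI)/ΣI, where I is the intensity at charge z. Choose the adjacent states with the greatest summed intensity. Convert them using m/z = M/z + 1.007, where M is the average mass without any cofactor released by acid.

If your DMSO concentration varies, an online scan is workable, though not shown to be better than premixed samples. Using a programmable multichannel pump, merge a constant protein flow with DMSO and diluent streams, changing their ratio at constant total flow in about forty one-second steps. Correct for dilution and transit delay, and flush between runs because DMSO lingers in tubing.

The drop holds for horse myoglobin and cytochrome c in acidified aqueous methanol, with DMSO mixed in just before spraying on a heated-source Q-TOF in positive mode. Check before relying on it with other proteins or sources, samples premixed from compound stocks, native buffers, unheated nanospray or DMSO above 15%. Below about 3% DMSO, charge changes little or rises slightly, so DMSO-free windows remain a reasonable start. Sulfolane does supercharge these proteins, adding about two charges at 1%.

By default, choose charge states from a control infused at your actual DMSO concentration, and keep the window wide until you have that measurement.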